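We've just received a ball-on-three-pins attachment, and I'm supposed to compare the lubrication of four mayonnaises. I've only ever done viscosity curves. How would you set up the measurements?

I'd start with a glass ball on PDMS pins at 1 N, with normal force control on, at 35 °C to approximate the mouth. Cover the pins with a fixed amount of unstirred mayonnaise, wait five minutes, then ramp logarithmically from about 0.1 to 500 mm/s over five minutes. Use 25 °C if matching room-temperature viscosity curves matters more.

Run three ramps per loading and three fresh loadings per product, in random order. Plot friction coefficient against log sliding speed, and compare products on their mean first ramps. Sliding may break the emulsion and leave an oil film that lowers friction more in some products than others. Average second and third ramps separately to check whether yours change.

Between loadings, clean with detergent, water and a brief ethanol rinse, then dry. Run in new pins with sunflower oil and repeat that oil curve daily to catch drift. Practise on one mayonnaise first, checking that it isn't flung clear at speed.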